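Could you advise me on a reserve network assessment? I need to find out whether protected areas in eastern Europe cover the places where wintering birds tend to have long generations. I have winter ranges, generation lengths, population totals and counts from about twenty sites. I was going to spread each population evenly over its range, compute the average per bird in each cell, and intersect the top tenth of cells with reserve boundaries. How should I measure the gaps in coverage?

Secure the cell ranking first, because every gap depends on it. Evenly spread populations can badly misstate who dominates locally, whereas ignoring abundance costs little when it is unrelated to generation length. Rank cells by the simple mean of log generation length across species present. At your counted sites, check the abundance–trait correlation and regress both versions on effort-corrected, count-weighted means, using identical species. Keep your weights only if R² and slope support them. Then calculate the unprotected fraction of the top tenth, treating it as provisional because even the better map may fit modestly.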